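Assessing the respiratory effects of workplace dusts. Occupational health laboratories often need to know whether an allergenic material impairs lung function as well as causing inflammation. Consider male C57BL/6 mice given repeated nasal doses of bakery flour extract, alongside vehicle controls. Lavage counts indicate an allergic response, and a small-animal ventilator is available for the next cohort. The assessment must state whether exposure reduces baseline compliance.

The choice of maneuver can decide the answer. With house dust mite, inflamed mouse lungs lose about a third of their compliance when measured over the full range from a degassed state, yet only a few percent by oscillometry or partial pressure–volume loops. Peak pressure does not explain this, because a partial loop can reach the same peak. Degassing probably matters because it equalizes starting air volume, which a fixed starting pressure cannot do. An assessment based on the smaller maneuvers could therefore overlook a large effect.

Those magnitudes are not established for flour or for male C57BL/6 mice. Begin with a pilot, within three days of the final exposure, and proceed as follows.

1. Obtain oscillometry and partial loops for comparison before the terminal steps.
2. Ventilate the deeply anesthetized animal on pure oxygen for approximately five minutes. Occlude the airway for a similar period to let the oxygen be absorbed.
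3. Apply a slow inflation to 40 cmH₂O. The volume delivered is total lung capacity (TLC).
4. Deflate to −10 cmH₂O. The air left is residual volume (RV), and TLC − RV is vital capacity.
5. Compute C = ΔV/ΔP on the linear deflation segment, conventionally 3–7 cmH₂O. Check the instrument's settings and use an identical window throughout.
6. Express the deflation volume at 10 cmH₂O as a percentage of TLC.
7. Examine each recording for leakage or incomplete gas removal.

Treat C as the primary outcome. The main experiment needs about 16(SD/Δ)² animals per group, where SD is the pilot's standard deviation and Δ is the deficit to be detected.

The final assessment should identify the maneuver behind each value and should never declare compliance normal from oscillometry or partial loops alone. A reduced C may reflect fluid-filled airspaces, so it does not prove that tissue has stiffened. Airway hyperresponsiveness requires a separate test.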